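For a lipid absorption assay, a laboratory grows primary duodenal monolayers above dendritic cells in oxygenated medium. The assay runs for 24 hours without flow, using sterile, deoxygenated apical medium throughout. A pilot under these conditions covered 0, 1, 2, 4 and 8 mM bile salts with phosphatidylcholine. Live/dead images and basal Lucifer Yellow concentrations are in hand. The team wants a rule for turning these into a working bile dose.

Begin with how dye reaches the lower chamber. While little has crossed, its flux per unit area is permeability P times apical concentration. The amount transferred is therefore P × area × time × apical concentration. That amount also equals basal volume × basal concentration, giving:

P = basal volume × basal concentration / (area × time × apical concentration).

Bile injury raises P and the dead-cell fraction, so both should be compared with their values at 0 mM.

Next, ask whether the pilot wells represent the intended assay. When live commensals share a static, hypoxic chamber with bile, each can offset the other's damage, and bile-only wells can wrongly exclude a dose. This assay is sterile throughout. Its bile-only wells already contain the whole system, and any injury in them is injury the assay would suffer.

An ordinary tolerance series is therefore correct. Set margins from replicate variation at 0 mM, reject doses that exceed them for permeability or cell death, and use the remaining dose nearest the fasted level of about 4 mM.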